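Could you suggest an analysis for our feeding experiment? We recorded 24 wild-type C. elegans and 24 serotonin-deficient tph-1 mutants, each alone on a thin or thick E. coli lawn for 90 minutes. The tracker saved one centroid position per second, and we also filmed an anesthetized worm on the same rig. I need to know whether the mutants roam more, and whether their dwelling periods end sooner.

Your dwelling durations will depend heavily on how the analysis handles odd frames. In a Gaussian hidden Markov model, one centroid jump can end a bout, and log-transforming does not reliably prevent this. A twitchier strain could then appear to switch more often. I would build the model as follows.

**Prepare the measurements.** For consecutive velocities, mark a reversal (r = 1) when their dot product is negative. Leave out turning angle, which mostly duplicates that flag and becomes erratic in slow worms. Keep speed and acceleration, whose correlation helps identify dwelling. Acceleration is |v₂−v₁|/Δt, or |v₂+v₁|/Δt across a reversal. Divide each by its noise level in your anesthetized worm and take asinh, giving x.

**Limit what one frame can do.** This is the essential part. Use Student's t emissions with five degrees of freedom:

P(x,r) ∝ pʳ(1−p)¹⁻ʳ |S|^(−1/2) (1+q/5)^(−7/2).

Each state has reversal probability p and mean μ, with q = (x−μ)ᵀS⁻¹(x−μ) and S = 3C/5. Share the covariance C between states, and hold the switching probability at 1/86,400 per frame, corresponding to τ = 86,400 s. Sustained evidence will overcome that penalty, but an isolated jump will not.

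**Fit the states.** Begin with one state, then make two copies with slightly different speeds. Alternate forward-backward with posterior-weighted estimates of p, μ and pooled C until they settle. Finish with a single pass that frees the covariances and transition rates.

**Test the result.** Refit after scrambling the frame order, which should leave one dominant state and little switching. Repeat the real fit with τ down to 300 s. Durations may change severalfold, so report τ and whether the strain difference survives. Momentary pauses will not be resolved.

**Compare the groups.** Calculate each worm's roaming fraction and dwelling durations from one common model. Then fit worms separately, because lawn thickness may change roaming speed itself, which could look like a change in time spent roaming.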